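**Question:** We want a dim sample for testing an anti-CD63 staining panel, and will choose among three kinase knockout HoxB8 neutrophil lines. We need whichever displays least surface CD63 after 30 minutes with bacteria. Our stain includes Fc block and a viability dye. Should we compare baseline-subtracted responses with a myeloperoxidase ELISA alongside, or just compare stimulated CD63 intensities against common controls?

**Best answer:** Sticky dead cells and Fc binding are the usual concerns, and your stain covers both.

This resembles a risky design, in which a widely distributed marker is taken to report just one of its sources. Some signaling defects shut off myeloperoxidase release yet leave about half the CD63, probably delivered by other vesicles. Knockouts can also begin from a lower resting level. Either can scramble a ranking of granule release.

Both may happen in your lines, but they mislead only when you translate staining into secretion. You want the staining itself, and a dim cell serves you equally well whatever made it dim.

Take the second route. Stimulate equal numbers, stain without permeabilizing, acquire at identical settings and pick the line with the lowest median intensity among live neutrophils.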